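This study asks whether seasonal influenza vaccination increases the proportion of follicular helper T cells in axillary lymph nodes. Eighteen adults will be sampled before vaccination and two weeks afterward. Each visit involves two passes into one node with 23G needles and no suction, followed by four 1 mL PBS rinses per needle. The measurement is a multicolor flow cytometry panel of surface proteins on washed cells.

All rinses from both passes will be pooled within each visit. Choosing among tubes matters when soluble proteins are measured, because rinsing dilutes microliters of fluid about a hundredfold and weak rinses dilute it further. In that setting, tentative evidence favors the second pass's first rinse alone. Here the proteins are measured on cells, which centrifugation concentrates again, so pooling simply supplies more events.

The pooled suspension will be spun at 400 g for five minutes. Red cells will be lysed, and the remaining cells washed, counted, and stained. Follicular helper T cells will be gated as CXCR5-high, PD-1-high cells and expressed as a percentage of live, single CD4 T cells.

Sample adequacy will be judged blind to visit, using a minimum event count fixed beforehand. Abundant granulocytes and monocytes will flag substantial blood admixture.

The primary analysis will compare visits with a Wilcoxon signed-rank test and report the median within-person change with its confidence interval. A sensitivity analysis will omit flagged samples.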